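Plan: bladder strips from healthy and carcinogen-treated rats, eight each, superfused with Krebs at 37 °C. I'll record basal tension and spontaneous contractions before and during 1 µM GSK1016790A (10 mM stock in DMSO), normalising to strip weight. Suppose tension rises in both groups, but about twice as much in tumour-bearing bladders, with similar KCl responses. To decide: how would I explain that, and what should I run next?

GSK1016790A opens TRPV4, a calcium-permeable channel abundant in urothelium and also present in detrusor. It can raise tension through calcium entry and depolarisation in the muscle, or through mucosal release of mediators such as prostaglandins and ATP. At 1 µM it should be near maximal, so a doubled response suggests greater capacity in this pathway more than a change in agonist potency.

The stock is diluted 10,000-fold, leaving 0.01% DMSO in both groups, which is too little to explain the contraction or the difference.

Could normalising to weight create the effect? Tumour and thickened mucosa add mass that doesn't contract, which would lower force per milligram in the cancer strips and work against the observed result. The KCl responses are also divided by the same weights and come out similar. Neither the denominator nor generally stronger muscle accounts for the doubling.

That leaves more TRPV4, more TRPV4-bearing urothelium, or stronger coupling between the channel and contraction. The follow-up should confirm the target and then locate the difference.

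First, I'll pretreat paired strips with a TRPV4 antagonist, such as HC-067047 at about 10 µM, expecting it to suppress the rise in both groups. Second, I'll compare intact and mucosa-free strips from each bladder. If stripping removes the excess response, its source is mucosal, and indomethacin and P2X blockade can test the likely mediators. If the excess persists, it lies in the muscle layer, and tetrodotoxin can test for dependence on nerve firing. I'll then measure TRPV4 in the separated layers by qPCR and immunoblot. Throughout, the rat is the replicate, and spontaneous amplitude and frequency are analysed separately from basal tone.

My working explanation is that tumour-bearing bladders have enhanced TRPV4-driven contraction with preserved general contractility, plausibly arising from the expanded urothelium. The next run is intact versus mucosa-free strips, each with and without the antagonist.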